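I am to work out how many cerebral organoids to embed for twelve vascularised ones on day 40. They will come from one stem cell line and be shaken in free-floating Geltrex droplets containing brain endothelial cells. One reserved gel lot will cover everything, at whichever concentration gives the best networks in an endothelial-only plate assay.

Lot variation is the obvious worry, but a single lot removes it. What bothers me is that a setting chosen at rest will be used under strain. A property needed only under load looks dispensable until the load arrives. Cells depleted of the export protein SEC23A seem almost normal with little cargo, probably because a related protein copes, yet lag with a lot.

My plate never tests gel strength. It will favour about 40%, while even 60% droplets break easily during collection and shaking, so I would be budgeting for avoidable losses.

Nor should bare-looking wells put me off denser gel. The droplet is a temporary carrier, and as it degrades the cells reach the organoid and form networks there. I'll start at 80%, mixing 20 µL of Geltrex with 5 µL holding 50,000 cells. I'll pilot that and its neighbours with real organoids, transfers and shaking, then divide twelve by the fraction that stay intact and vascularise to get my starting number.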